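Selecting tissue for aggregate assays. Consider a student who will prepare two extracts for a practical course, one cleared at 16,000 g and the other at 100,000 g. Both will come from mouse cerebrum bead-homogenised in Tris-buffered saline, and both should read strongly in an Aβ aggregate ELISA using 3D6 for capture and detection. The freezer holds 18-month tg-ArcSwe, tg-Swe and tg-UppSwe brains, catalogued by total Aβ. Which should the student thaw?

Each fraction needs its own choice, because these lines change rank with centrifugation. Tg-UppSwe, though far poorer in total Aβ, yields the most signal at 16,000 g and the least at 100,000 g. Whether its extra signal represents dispersed diffuse plaques or large assemblies outside plaques remains open. Tissue should therefore be selected by its signal in the intended fraction and assay, with candidates compared directly whenever age, model or antibodies differ. The student should thaw tg-UppSwe for the lower-speed extract, and tg-ArcSwe or tg-Swe for the ultracentrifuged one.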